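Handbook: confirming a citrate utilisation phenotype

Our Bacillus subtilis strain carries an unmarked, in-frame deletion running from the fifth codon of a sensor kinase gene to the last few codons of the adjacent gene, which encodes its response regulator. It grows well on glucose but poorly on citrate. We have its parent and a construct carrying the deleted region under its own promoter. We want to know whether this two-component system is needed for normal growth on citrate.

1. Restore the deleted region at near-native expression and test for rescue. Ordinary complementation is enough here. It can mislead when only a kinase or only a regulator has been removed, because the surviving partner may itself cause a defect, which disappears when the pair is reunited. This deletion takes out both proteins, so no further mutant is needed.

2. Put the empty vector into the parent and the mutant, so that any burden from the vector is shared by all three strains.

3. Grow independent cultures of all three side by side on citrate and on glucose. The glucose cultures show whether a strain simply grows badly in general.

4. Report differences in growth rate with confidence intervals, so readers can judge both the defect and the completeness of rescue.

5. If the defect holds and the construct corrects it, conclude that the system is needed for normal growth on citrate in this medium. If rescue fails, check expression of the construct and neighbouring genes, since either could explain the failure.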